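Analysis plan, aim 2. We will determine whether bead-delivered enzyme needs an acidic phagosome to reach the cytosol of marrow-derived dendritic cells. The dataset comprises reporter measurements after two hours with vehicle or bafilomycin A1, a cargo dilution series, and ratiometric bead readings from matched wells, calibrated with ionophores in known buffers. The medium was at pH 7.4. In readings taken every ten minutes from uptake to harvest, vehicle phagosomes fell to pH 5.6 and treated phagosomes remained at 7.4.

We will compare escape between bafilomycin and vehicle directly, reporting the difference and its confidence interval. Unchanged escape will be interpreted as showing that acidification is dispensable, within the sensitivity set by the dilution series.

That interpretation fails when the inhibitor leaves mild acidity capable of triggering escape. Reports of this vary between laboratories, so the analyst should judge it from the local pH record. Ours shows neutrality across the entire assay. No additional neutralising agent is therefore planned, and the pH trace will accompany the result.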